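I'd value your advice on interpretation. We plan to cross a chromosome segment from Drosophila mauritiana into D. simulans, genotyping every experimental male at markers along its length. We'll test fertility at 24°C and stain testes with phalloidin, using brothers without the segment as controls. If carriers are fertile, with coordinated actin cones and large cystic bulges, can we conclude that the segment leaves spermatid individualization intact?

Losing the segment during crossing is the obvious fear, but your genotyping covers it.

I'm less comfortable with inferring a finished product from a good-looking arrangement, since things can be correctly placed and still fail when put to work. A computer model of urea can give nearly the right crystal dimensions at rest, then lose its order under thermal motion, probably because its charges are exaggerated.

Your cones could similarly keep formation yet leave spermatids joined, while unaffected cysts provide progeny. You would overlook a partial incompatibility between the species.

So you could report fertility and normal-looking cone movement, but no more. In D. melanogaster, all three of your signs can hold while about half the cysts fail altogether. For your flies that remains a suspicion, which electron microscopy should resolve. Section several carriers and controls at two to four days old, and give mature cysts separate scores for individual membranes and cytoplasm removal. Call individualization intact only if both fall within a predefined distance of the controls.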